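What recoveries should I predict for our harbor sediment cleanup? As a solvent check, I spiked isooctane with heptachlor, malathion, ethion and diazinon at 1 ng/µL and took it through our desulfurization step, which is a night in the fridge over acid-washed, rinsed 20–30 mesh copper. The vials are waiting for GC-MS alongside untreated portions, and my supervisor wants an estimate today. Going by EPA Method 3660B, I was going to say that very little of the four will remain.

Predict about 85–90% for all four. The EPA warning concerns fine powder, whereas your copper is coarse granules, which are much gentler, probably because they expose less surface. Overall, they are at least as gentle as tetrabutylammonium sulfite. This assumes 10–40 mesh metal, activated with concentrated hydrochloric acid and rinsed three times each with ultrapure water, methanol and dichloromethane. The evidence is limited to solvent spikes, so check your vials and then a spiked harbor extract. Recovery is 100 × treated/untreated response, with both normalized to an internal standard added after cleanup.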